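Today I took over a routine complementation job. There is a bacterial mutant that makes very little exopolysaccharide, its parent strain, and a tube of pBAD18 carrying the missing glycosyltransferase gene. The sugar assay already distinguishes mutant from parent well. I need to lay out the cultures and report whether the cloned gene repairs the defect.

My instinct is to induce and compare, but could that mislead me? A leaky multicopy plasmid may already make enough enzyme, and a surplus can look just like the deletion. So my arabinose-free flask is a real test, and repeatable recovery there means yes.

Both strains get the construct and, separately, empty vector. I will run all four with and without 0.2% arabinose, leaving out glucose to preserve leakage. Should the induced construct depress the parent's production or growth, I cannot interpret failed rescue there. Precedent is slim and my gene might need induction, so both conditions stay.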